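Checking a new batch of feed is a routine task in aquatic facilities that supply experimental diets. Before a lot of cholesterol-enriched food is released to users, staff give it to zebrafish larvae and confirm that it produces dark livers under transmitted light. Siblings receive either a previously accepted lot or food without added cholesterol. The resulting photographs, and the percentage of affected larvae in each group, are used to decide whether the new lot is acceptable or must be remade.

A fair test of the feed ends with about 48 hours of no feeding at all. Liver opacity, which arises when lipid droplets scatter light, grows stronger and more uniform during those two days. Earlier inspection can overlook a quarter to a third of responding larvae and make a sound lot seem weak. A 24-hour fast offers little improvement over immediate scoring, and enriching the recipe does not remove the need to wait. Although it seems natural to fear that fasting will drain the liver, the signal increases over this interval.

Choose the inspection time first, and arrange the work around it.

1. Beginning five or six days after fertilization, feed all three groups twice daily for about a week. Both enriched lots should contain 4% cholesterol by weight, and the plain food should otherwise be prepared identically.
2. Serve the final meal two days before inspection. For a reading on Friday at 11:00, feed on Wednesday at 09:00 and move every group to clean water at 11:00.
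3. Label the tanks so that nobody feeds them again before the reading.
4. Anesthetize the larvae and image them with one set of lamp, exposure and white balance settings.
5. Classify each liver as dark or clear, and divide its mean gray value by that of the muscle beside it. Smaller ratios indicate greater opacity. Compare the new lot with the accepted one on both measures.
6. Confirm that the plain-food group remains clear, since starvation itself can cause fatty liver. Verify lipid in a sample with Oil Red O or a droplet reporter.

Support for the precise interval is limited, so each facility should follow individually housed larvae at 0, 24 and 48 hours and use the time that best distinguishes enriched from plain food. Waiting longer is not known to help, and the schedule should not be assumed to work in adults. The batch record should specify fasting-associated steatosis and the hours fasted. It should make no claim about lipid identity, inflammation or fibrosis.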